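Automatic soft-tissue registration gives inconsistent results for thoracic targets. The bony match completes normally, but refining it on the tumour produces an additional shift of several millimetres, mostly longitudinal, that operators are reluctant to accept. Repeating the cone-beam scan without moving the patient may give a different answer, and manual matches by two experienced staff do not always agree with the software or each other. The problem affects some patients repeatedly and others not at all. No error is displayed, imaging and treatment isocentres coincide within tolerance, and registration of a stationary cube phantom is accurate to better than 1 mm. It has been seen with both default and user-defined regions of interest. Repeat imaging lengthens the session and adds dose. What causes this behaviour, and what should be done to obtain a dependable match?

The likeliest cause is breathing motion that the cone-beam scan samples differently each time. A scan lasting only a few seconds captures a breath or two at most, so the tumour appears at a position that may not be its average. Even a minute-long scan varies if breathing is irregular or drifts. Bone and a stationary cube are unaffected, as are patients whose tumours barely move.

To check, compare scan duration with the breathing period and 4DCT excursion in affected patients. Slow breathers with mobile tumours should predominate. Then scan a moving phantom several times with both short and long protocols, using those patients' travel and a period longer than the short scan, such as 8 seconds for a 6 second scan. Scatter that shrinks with the longer scan points to sampling.

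For mobile targets, use 4D cone-beam if available, or a scan of at least 60 seconds, with the patient settled and breathing normally. One adequate scan is usually quicker than repeats. Keep rapid scans for breath-hold treatments and nearly stationary tumours. With large excursions and a long exhale pause, they may show little beyond the exhale position, so even a repeatable match can be biased. How much travel this takes in patients is uncertain, so compare the tumour's apparent length with the ITV.

Two other causes are worth checking. An unsuitable reference, such as a free-breathing snapshot or maximum intensity projection, biases the match, so register a blurred cone-beam to the 4DCT average. A region of interest containing diaphragm or ribs can pull the match away from the tumour, so restrict it to the ITV plus about 5 to 10 mm. Suspect this if the result changes markedly when you rematch the same scan with a tighter region.

Match bone first, refine on the tumour with translations only, and confirm in three planes using a fixed lung window. A reproducible offset from bone on a long or 4D scan is usually a real baseline shift and should be corrected, after checking that nearby critical organs remain safe. If matches still differ by more than about 2 to 3 mm, call the physicist and clinician before treating, rather than defaulting to bone. Persistent cases may need compression, breath hold or resimulation with revised margins.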